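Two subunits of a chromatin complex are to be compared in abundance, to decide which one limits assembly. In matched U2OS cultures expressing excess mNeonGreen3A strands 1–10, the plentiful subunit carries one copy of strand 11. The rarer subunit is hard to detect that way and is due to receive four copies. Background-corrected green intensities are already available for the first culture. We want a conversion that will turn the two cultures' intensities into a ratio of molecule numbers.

Suppose a cell holds N tagged molecules with n strands each. If a fraction f(n) of strands is complemented and each barrel yields signal q, then S = N × n × f(n) × q.

A reference fluorophore from the same transcript gives R roughly proportional to N. Thus B(n), the median of S/R, is proportional to n × f(n) × q. For constant q, the gain is

B(n)/B(1) = n × f(n)/f(1).

Dividing intensity by four therefore assumes that repetition leaves f unchanged. For native mNeonGreen3A, four copies are only slightly brighter than one, so that division would undercount the rare subunit about threefold. The tag would also remain barely detectable.

We must raise f(n). Spacers and excess partner do not suffice, probably because the repeats bind each other. That cause is inferred from modeling, so each edit needs testing.

1. Model the free array to find hydrophobic contacts, and examine the barrel to find expendable residues. The closing aspartate and two methionines are expendable, and the methionines take part in the predicted contacts.

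2. Consequently, truncate every repeat after position 13. Add one or two aspartates for possible repulsion, with or without tyrosine for phenylalanine 12, and retain the spacers.

3. Because unfused arrays are dim, attach each to H2B or trimmed SUMO. Successive BglII/BamHI doublings can replace difficult synthesis.

4. Since f(1) does not determine f(4), compare the variants as arrays against the native array. Include the reference, a marked large-fragment plasmid in fourfold excess, and constant total DNA.

5. Compute B and the gain in marker-positive cells. A small B(1) exaggerates gain, so benchmark B against intact protein. Require an unchanged spectrum and no aggregates at high expression.

With the chosen array installed, the conversion is

N(rare)/N(plentiful) = [S(rare)/S(plentiful)] × [B(single tag in use)/B(chosen array)].

This assumes that the calibration carries over to both subunits, which can be checked by measuring both tags on each.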